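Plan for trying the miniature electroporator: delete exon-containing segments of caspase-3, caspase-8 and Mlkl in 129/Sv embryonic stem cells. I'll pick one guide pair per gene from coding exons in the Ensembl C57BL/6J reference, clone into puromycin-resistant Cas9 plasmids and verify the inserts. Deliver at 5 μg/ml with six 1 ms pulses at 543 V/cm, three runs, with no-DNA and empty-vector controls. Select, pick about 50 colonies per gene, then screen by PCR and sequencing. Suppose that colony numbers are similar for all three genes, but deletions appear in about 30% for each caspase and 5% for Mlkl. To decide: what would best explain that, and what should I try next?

We're comparing roughly 15 deletions in 50 colonies with two or three, so let's ask what differs besides the gene. All three share the cells, pulses and selection, and similar colony numbers suggest similar plasmid uptake. Delivery should therefore largely cancel.

Strain differences wouldn't cancel, because we designed against C57BL/6J and are cutting 129 DNA. But a pair of guides with their PAMs covers only 46 bases. At roughly one coding variant per 500 to 1000 bases, we'd expect a mismatch in perhaps 5–10% of pairs, and only some would cripple cutting. A divergent haplotype would raise those odds, so it merits a quick sequence check, but it isn't our leading explanation.

The guides themselves also differ, and this is a much commoner problem. Perfectly matched guides routinely vary severalfold in activity, and a deletion needs both to cut before either site is repaired into an uncuttable indel. One weak guide can easily turn 30% into 5%. A much longer deletion or less accessible chromatin could contribute.

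Our best explanation is thus an inefficient Mlkl guide pair, with the caspases showing that the electroporator works. We should sequence both target sites in parental cells and several deletion-negative clones. Indels at only one site identify the weak guide, frequent indels at both point to poor joining across the gap, and the parental sequence settles the strain question. Then we try two or three new pairs at unchanged pulse settings, keeping any confirmed Mlkl clones and checking both alleles.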